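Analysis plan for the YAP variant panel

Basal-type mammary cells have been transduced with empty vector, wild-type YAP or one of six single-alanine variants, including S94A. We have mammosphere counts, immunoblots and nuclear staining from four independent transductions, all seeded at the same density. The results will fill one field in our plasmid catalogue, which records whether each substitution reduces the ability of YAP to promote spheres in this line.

A quick ranking of raw counts would mistake a poorly expressed variant for an inactive one. We will therefore review abundance and localization first, and flag any variant that differs markedly from wild type.

For each transduction, we will calculate sphere-forming efficiency as spheres divided by cells seeded. After confirming that wild type clearly exceeds vector, we will express each variant's activity as (variant − vector) / (wild type − vector). We will report means and confidence intervals with transduction as the unit of replication. Efficiencies will be compared with wild type by Dunnett's test, blocking on transduction.

We considered whether S94A needs additional controls. It does when its failure is used to infer a need for TEAD, because the substitution also loosens association with SRF. That inference would call for TEAD knockdown in wild-type YAP cells. The catalogue records only the effect of the substitution itself, which this comparison measures whichever partners are involved. S94A will thus be analysed like the other variants, and low activity will be entered as "reduces sphere promotion in this line."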